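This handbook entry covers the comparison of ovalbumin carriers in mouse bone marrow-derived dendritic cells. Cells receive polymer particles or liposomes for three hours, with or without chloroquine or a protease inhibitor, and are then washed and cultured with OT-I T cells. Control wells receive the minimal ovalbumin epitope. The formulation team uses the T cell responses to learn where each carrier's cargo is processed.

A quick reading could label a carrier "endosomal" when chloroquine has merely reduced surface MHC-I. Limited human-cell evidence shows that such loss can coexist with a normal peptide control. Check it, and the doses below, in mouse cells.

1. Stain H-2Kb after every treatment under assay conditions. Divide background-corrected fluorescence with drug by that with vehicle for each mouse, because T cell responses alone can miss a decline.
2. Dilute the control epitope to match each carrier's response before comparing drug and vehicle, because excess peptide probably saturates T cells.
3. Where H-2Kb falls, record "drug-sensitive, mechanism unresolved," because processing and MHC-I supply are confounded.
4. Assign routes using inhibitors that spare H-2Kb and viability. Begin with 10 µM MG132, 0.25 µM epoxomicin and 5 µM cathepsin S inhibitor, added 30 minutes early and kept throughout the pulse. If both proteasome drugs inhibit, confirm cytosolic processing by TAP blockade, since drug evidence is indirect.
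5. Test every carrier with and without simultaneous LPS at 100 ng/ml, because TLR4 stimulation may change the route of the same cargo.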